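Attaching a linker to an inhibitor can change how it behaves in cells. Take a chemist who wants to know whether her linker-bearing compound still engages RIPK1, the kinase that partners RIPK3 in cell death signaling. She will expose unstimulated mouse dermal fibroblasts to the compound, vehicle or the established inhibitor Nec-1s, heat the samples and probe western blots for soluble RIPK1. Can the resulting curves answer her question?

These curves arise because heated proteins unfold and precipitate, and a bound drug can delay that loss to higher temperatures. The readout fails for RIPK3 in unstimulated dermal fibroblasts, where the known binder GSK′872 produces no visible shift. This chemist, however, is measuring RIPK1, which Nec-1s does stabilize in these very cells. She should proceed normally: treat with 20 µM compound for one hour, heat for three minutes across 44–52 °C, and take stabilization relative to vehicle as evidence that her compound engages RIPK1.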